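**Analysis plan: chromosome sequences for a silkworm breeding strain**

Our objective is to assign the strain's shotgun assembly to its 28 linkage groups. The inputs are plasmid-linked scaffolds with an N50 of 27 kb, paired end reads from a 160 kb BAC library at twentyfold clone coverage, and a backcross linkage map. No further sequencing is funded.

Standard practice would apply BAC pairs next, but inserts six scaffolds long skip neighbors, producing interwoven chains and excess length despite high coverage. We will therefore first align to another silkworm strain's independent assembly, however fragmented. Scaffolds anchored uniquely and successively on one of its pieces will be joined when two lines of evidence agree. Only their layout will be transferred, with no bases. BAC linking will follow. Because support for this approach across species is limited, we will verify marker order and compare total span with expected genome size.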